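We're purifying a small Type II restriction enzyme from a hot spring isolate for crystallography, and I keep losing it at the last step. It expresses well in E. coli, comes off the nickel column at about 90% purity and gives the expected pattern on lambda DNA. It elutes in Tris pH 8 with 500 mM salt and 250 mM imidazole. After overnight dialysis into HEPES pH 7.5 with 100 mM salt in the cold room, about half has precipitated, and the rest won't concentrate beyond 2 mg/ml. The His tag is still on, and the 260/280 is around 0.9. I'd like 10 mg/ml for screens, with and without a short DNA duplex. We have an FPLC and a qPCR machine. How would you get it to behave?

The drop to 100 mM salt is the likeliest culprit, since many DNA-binding proteins need more to stay soluble. Your 260/280 also suggests bound nucleic acid (pure protein is near 0.6), although imidazole can distort the reading. The tag and leached nickel are my next suspects.

For the next prep, I'd do the following:

- Lyse in 500 mM NaCl and wash the nickel column with 1 M to strip DNA. If a test aliquot stays soluble and active, heat the lysate at 60 °C for 15 minutes and spin out host proteins first.
- Add 1 mM EDTA to the eluate to capture nickel, then dialyze into 20 mM HEPES pH 7.5, 500 mM NaCl, 5% glycerol and 0.5 mM TCEP. Cleave the tag here if you can.
- Dilute to about 250 mM salt just before loading a heparin column, and elute with a gradient to 1 M to remove remaining nucleic acid.
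- Finish with gel filtration in 300 to 500 mM salt. Concentrate in short spins, mixing between them to prevent buildup at the membrane.

Before that, use your remaining protein to screen 100 to 750 mM salt against pH 6 to 9, favoring values at least one unit from the pI. SYPRO Orange melts on the qPCR machine can help, but a thermophilic enzyme may melt off scale, and stability isn't solubility. I'd give more weight to what remains in the supernatant overnight. Compare 4 °C with room temperature too, since the cold itself may be hurting. If the existing precipitate redissolves in 500 mM salt, that largely confirms the diagnosis.

The complex may well behave better than the free enzyme. Add a 1.2-fold excess of cognate duplex per dimer to dilute protein, with 5 mM calcium chloride and no magnesium, which usually permits binding without cleavage (check on a gel). Then lower the salt gradually to 150 mM and concentrate.

If the free enzyme stalls at 5 mg/ml, screen it anyway, as that is often enough.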